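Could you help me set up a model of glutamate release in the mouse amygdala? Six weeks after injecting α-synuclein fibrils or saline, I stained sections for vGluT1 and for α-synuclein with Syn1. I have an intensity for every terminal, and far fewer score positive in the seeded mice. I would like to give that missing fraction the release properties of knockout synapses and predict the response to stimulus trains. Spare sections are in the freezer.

The usual approach counts every Syn1-negative terminal as empty, but those terminals may still hold protein. Syn1 binds residues 91–99, at the edge of the fibril core, where aggregation may hide its epitope. Moderate dimming also pushes terminals below a cutoff. Your knockout-like fraction could be several times too large, so settle that input first.

Stain adjacent series from every mouse, pairing vGluT1 with Syn1 in one and with a C-terminal antibody, such as Syn9027 (130–140), in the other. Confirm pSer129 pathology on a third. Segment on vGluT1 alone, subtract background, and fix each antibody's threshold from its own negative control.

Average within mice, then calculate each antibody's positive fraction and its intensity loss, 100 × (1 − seeded mean / control mean). Control positive fractions should be similar, or sensitivity may differ.

If both intensities fall while most terminals keep C-terminal staining, model partial depletion and run both estimates. Do not assign knockout properties to terminals lost only with Syn1. Masking remains unproven, and neither stain tells you how much retained protein is soluble.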